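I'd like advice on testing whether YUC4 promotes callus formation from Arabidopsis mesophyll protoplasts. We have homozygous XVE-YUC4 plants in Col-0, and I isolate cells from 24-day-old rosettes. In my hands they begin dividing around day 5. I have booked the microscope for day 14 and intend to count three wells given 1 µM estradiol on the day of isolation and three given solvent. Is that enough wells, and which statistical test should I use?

What you most need is Col-0 treated exactly like the line. XVE can leak enough of an auxin biosynthesis enzyme to increase callus without estradiol. Your ratio would then be the induced effect divided by the leak's effect, each relative to wild type. If both helped equally, you would get a ratio of one, however many wells you counted.

Prepare Col-0 and XVE-YUC4 protoplasts in the same session, and plate them at one density with your normal medium hormones.

Set up nine wells per genotype. One stays untreated. Four receive solvent, 0.1, 1, or 5 µM estradiol on day 0, and four receive the same series on day 4, all with 0.1% DMSO. Mild induction can help where strong induction fails, and dosing just before division can beat dosing at plating. The 5 µM wells are the first to cut if you run short.

On day 14, calculate calli per protoplast plated, averaging subsamples within each well. Do the whole experiment with three separate isolations, which are your replicates.

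Fit genotype, treatment, and their interaction, with isolation as a block. Your primary tests are the nine contrasts of line against Col-0 under matching treatment, including untreated and solvent, with a correction such as Holm's. Don't rely on the interaction term, which ignores an advantage present throughout. Contrasts within the line then locate the best dose and day.

Next, measure YUC4 by RT-qPCR in Col-0, uninduced, and induced cultures, and plot efficiency against expression. If uninduced cells top both Col-0 and every induced culture, basal expression may already be optimal.

Finally, check an independent line, whether low IAA concentrations reproduce the gain in Col-0, and whether the YUC inhibitor yucasin reduces callus. These help separate auxin effects from insertion site or protoplast quality.

Support for 0.1 µM on day 4 is limited and leakiness varies among lines, so treat it as a starting point.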